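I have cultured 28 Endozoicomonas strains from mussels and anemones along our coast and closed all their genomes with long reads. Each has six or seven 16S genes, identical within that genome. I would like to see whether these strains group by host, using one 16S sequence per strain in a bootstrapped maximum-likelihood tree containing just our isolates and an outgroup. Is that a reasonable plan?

Yes, go ahead. Endozoicomonas trees can mislead when divergent 16S copies from one genome land on different branches and pass for separate symbionts. Your copies are identical within every strain, so any one represents its genome, and filtering by copy type would accomplish nothing.

Align the 28 sequences with Hahella, infer the tree under GTR with gamma-distributed rates, and run 1,000 bootstraps. Mark each tip as mussel or anemone, and read well-supported groups from one host as evidence of host association among your isolates.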